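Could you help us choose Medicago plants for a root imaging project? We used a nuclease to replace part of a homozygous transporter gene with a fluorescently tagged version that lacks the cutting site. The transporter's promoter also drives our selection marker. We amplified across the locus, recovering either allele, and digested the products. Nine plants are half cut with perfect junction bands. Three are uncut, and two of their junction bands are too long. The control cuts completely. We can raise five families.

Most people would choose the half-cut plants as ideal heterozygotes, but your promoter-bearing donor can recombine into a perfect junction and integrate elsewhere. Partial resistance may also come from tissue that never makes seed.

Self all three uncut plants, then add two half-cut ones. Losing both sites probably signals the strong, early nuclease activity that favors heritable replacement. Keep the long junctions, since real targeting can involve end joining on one side. Support for this ranking is limited, and mutations alone can block digestion, so genotype about twelve offspring per family and verify both ends before imaging.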